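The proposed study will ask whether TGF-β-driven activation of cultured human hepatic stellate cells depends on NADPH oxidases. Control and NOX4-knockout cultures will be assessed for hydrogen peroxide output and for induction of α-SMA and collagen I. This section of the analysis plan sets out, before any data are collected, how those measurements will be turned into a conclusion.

We will compare absolute peroxide rates, H₂O₂ / (mg protein × hours), between genotypes and transiently silence NOX1 in any knockout that still responds. Within-genotype normalisation can conceal a raised baseline, and NOX1 can maintain activation without increased expression. Because findings differ among laboratories, we will test this in our cultures, crossing genotype and TGF-β1 treatment with scrambled or NOX1 siRNA and confirming protein loss. Independence will be considered only if induction persists at low peroxide. We will conclude redundancy if combined depletion impairs induction and neither single depletion does.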